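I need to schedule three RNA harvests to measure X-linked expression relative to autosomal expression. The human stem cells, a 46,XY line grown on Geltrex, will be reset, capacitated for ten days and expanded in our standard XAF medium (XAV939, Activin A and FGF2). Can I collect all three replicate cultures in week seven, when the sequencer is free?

That's a long wait after reprogramming chromatin, and a new state can decay even with part of its inducing treatment still present. In female cells, on limited evidence and for unknown reasons, XIST disappears by then in XAF but persists in E8. Reactivation could inflate my ratio. With such cells I'd use E8 and watch for loss of XIST and H3K27me3 domains, as XACT alone can mislead.

But erosion requires an inactive X, and this line's single X is already active. There is no silenced copy to reawaken. I'll keep XAF, skip the erosion staining, and book all three harvests for week seven at matched density.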